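Can a cell type seem to multiply while its share of a tissue shrinks? In retinal organoids lacking the tumor suppressor RB1, dividing cone precursors carry markers that normally identify ganglion neurons, so staining credits their divisions to the neurons. A marker's reputation for specificity extends only to the circumstances in which it was examined.

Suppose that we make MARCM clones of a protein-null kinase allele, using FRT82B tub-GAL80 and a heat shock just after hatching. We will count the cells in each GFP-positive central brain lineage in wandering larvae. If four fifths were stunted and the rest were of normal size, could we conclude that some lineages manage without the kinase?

That conclusion rests on a single label to say which cells are which. Whenever a label also admits a second population, the intended one is overcounted and acquires the other's properties. Here GFP corresponds to the ganglion marker, and any green lineage that retains the gene corresponds to the cone precursors. Its normal growth would be credited to mutants, making an essential kinase seem partly dispensable.

Such lineages are common in the larval central brain. Neuroblasts can switch off an intact tub-GAL80, probably epigenetically, and pass that state on, so their progeny turn green while remaining heterozygous. They can make up a fifth of clones, depending on the insertion, so the conclusion would not follow.

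Stain for the kinase, assign genotypes blind to the size measurements, and analyze verified mutants, reporting how many clones fail. Also count clones per lobe in siblings given no heat shock, including empty lobes, and divide by the count per lobe after induction. If this false fraction is near a fifth, the result is compatible with every mutant lineage being stunted.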